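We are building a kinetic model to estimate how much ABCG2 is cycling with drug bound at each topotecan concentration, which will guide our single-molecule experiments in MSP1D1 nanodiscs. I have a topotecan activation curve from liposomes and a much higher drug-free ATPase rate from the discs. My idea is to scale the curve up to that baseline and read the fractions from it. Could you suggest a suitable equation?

Use v = (1 − f) × v_empty + f × v_loaded, where f is the drug-bound cycling fraction, but measure the curve in discs. Scaling would probably give the wrong sign, since topotecan accelerates ABCG2 in liposomes and slows it in nanodiscs. Although transported, it seems to delay closure relative to their fast empty cycle.

Titrate to a plateau to estimate v_loaded, allowing it below v_empty, then calculate f = (v − v_empty)/(v_loaded − v_empty). Do not cap rates at baseline either, because the smaller estrone-3-sulfate still stimulates discs. The reversal is sparsely documented, so confirm it with another batch.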